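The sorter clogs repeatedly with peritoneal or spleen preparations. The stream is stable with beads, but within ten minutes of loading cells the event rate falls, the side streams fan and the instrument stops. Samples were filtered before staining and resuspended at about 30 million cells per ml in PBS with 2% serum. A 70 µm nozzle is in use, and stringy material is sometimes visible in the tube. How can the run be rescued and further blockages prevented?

The strings are almost certainly DNA from dying cells, which forms new clumps after filtering.

To rescue the sample, pellet it and resuspend in HBSS containing calcium, magnesium and 100 µg/ml DNase I for 15 minutes at room temperature. Avoid EDTA, which inhibits the enzyme. Dilute to about 10 million cells per ml and pass through a 35 µm strainer immediately before loading. Meanwhile, backflush the sample line, sonicate the nozzle if permitted, and recheck the drop delay.

Next time, keep cells cold, spin at 300 g, keep red cell lysis brief and include 25 µg/ml DNase with magnesium in the sort buffer. Load small, freshly filtered aliquots.

If clumping continues without strings, sticky macrophages are likely, so switch to buffer with 2 mM EDTA after digestion and use a 100 µm nozzle.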